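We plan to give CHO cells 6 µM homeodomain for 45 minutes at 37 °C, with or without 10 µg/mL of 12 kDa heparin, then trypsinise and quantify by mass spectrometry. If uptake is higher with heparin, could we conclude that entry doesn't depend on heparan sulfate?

Look at how little blocker you have, and how many targets each molecule can grip. An outnumbered binder with multiple sites can assemble its targets into clusters that cells take in efficiently.

You have about seven proteins per chain, and a chain holds perhaps three. Under those conditions heparin can raise uptake severalfold, probably through endocytosis of aggregates, even when normal entry needs heparan sulfate. You could be rejecting the true receptor.

So no, an increase wouldn't show independence. Nor is one guaranteed, since low doses inhibit another cationic peptide. Titrate from 2 to 150 µg/mL, treating about 75 and above as your competition control. Attribute a rise to aggregates if light scattering shows particles, it turns to inhibition at 4 °C against a cold control, and it vanishes with a 20-residue fragment. Test dependence itself with heparinases or cells lacking heparan sulfate.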